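Take an identifying test into new surroundings, and it may respond to things its makers never examined. One antibody is sold as recognising myosin light chain with two phosphates, yet on blots it also binds a mutant with one. Ordinary samples probably conceal this because they contain so little of that form.

Or consider a water test that counts discoloured or turbid wells as Legionella pneumophila. Let a different bacterium that gives the same signal settle in a pipe, and you get high counts week after week. In each case, everything positive receives one name.

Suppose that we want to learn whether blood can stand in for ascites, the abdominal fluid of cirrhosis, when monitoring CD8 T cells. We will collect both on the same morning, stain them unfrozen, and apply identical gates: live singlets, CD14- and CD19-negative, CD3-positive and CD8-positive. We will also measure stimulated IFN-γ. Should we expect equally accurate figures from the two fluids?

Identical gates help only if the markers mean the same in both places. CD14 is our positive band or well, monocyte is the name we give it, and ascites is the new surrounding. There, as in liver, CD8 T cells can acquire CD14, and these are vigorous cytokine producers. We might discard a quarter of the ascites CD8 cells and hardly any from blood, understating numbers and function on just one side.

Other labs' experience with these cells is mixed, so measure that fraction yourselves in fresh samples. Take CD14 out of the dump and give it a separate detector. Exclude myeloid cells by scatter and CD3, keep singlet gates tight, and set the CD14 boundary with a fluorescence-minus-one control. Then compare the fluids using all CD8 T cells, with the two subsets listed alongside.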